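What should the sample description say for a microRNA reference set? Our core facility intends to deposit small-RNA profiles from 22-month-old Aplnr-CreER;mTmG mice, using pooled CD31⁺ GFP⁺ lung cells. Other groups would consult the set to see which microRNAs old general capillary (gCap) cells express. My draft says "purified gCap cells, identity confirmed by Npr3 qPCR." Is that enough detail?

Checking a capillary marker is standard, but labeled venous cells express Npr3 too. In young mouse lungs, this driver labels mostly gCap cells plus a small arterial and venous minority. Aged labeling is untested, so allow for that minority without assuming its size.

A microRNA in your pool could therefore come from larger vessels. Before listing one as a gCap product, locate it in age-matched reporter sections, and try CD157⁻ and Kit-high gates, validating purity and yield. Deposit the present samples as "gCap-enriched Aplnr-lineage endothelium."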